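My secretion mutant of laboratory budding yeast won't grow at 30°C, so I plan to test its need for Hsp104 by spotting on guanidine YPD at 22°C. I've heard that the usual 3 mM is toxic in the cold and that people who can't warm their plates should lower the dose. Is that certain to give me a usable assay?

No, because a dose that is both tolerated and effective may not exist. At 22°C, 3 mM inhibits even wild-type colonies on YPD, although it hardly affects them at 30°C.

Spot one wild-type culture on 0 and 3 mM at both temperatures, expecting inhibition only on the cool drug plate. Then try 0, 0.5, 1, 2 and 3 mM at 22°C and your usual density. Keep the highest dose allowing near-normal growth only if it still inhibits Hsp104, for example by curing a prion. Base your dependence conclusion on deleting HSP104 in mutant and parent.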